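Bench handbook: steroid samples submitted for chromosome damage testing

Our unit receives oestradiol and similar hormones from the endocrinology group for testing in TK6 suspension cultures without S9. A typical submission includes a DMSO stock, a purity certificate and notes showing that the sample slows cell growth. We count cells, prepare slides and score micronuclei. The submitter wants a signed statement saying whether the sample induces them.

1. Book three treatments, lasting 4, 23 and 48 hours, with controls for each harvest. The 48-hour treatment is the essential safeguard, because oestradiol can pass a one-day test even at toxic concentrations with full recovery. Possibly, stalled cells must enter mitosis while still exposed. Retain the 4-hour treatment because some substances act more strongly as a concentrated pulse. Omit the longest only if a shorter one is already clearly positive.

2. Seed at 100,000 cells/mL one day ahead. Dilute as necessary to remain under one million cells/mL, and write down each dilution, because the longest-running controls can overgrow.

3. Wash when treatment ends, and only then add cytochalasin B at 4.5 µg/mL. Collect 23 hours later, at hours 27, 46 and 71. Cells that divide during recovery become binucleated and can be scored.

4. Count companion cultures without cytochalasin B, since it prevents cells from separating. Calculate doublings as log2(final count/initial count), allowing for dilution. Relative population doubling is 100 × treated doublings/control doublings.

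5. Aim each treatment's top concentration at about 50% on that measure. For oestradiol, begin with narrow steps up to roughly 75 µM in both longer treatments. Range-find other samples separately, as lengthening exposure can lower the usable concentration more than tenfold.

6. Judge the response, preferably over three independent runs. Require a significant, concentration-related increase outside historical control limits at acceptable toxicity. Any treatment can establish a positive, so state which did. Sign “negative without metabolic activation” only when all three are valid and negative.

7. Check negatives using p21 expression or cell cycle profiles sampled at washout. Strong arrest casts doubt on the timing, though it does not prove genetic damage.

8. Explain the schedule in regulatory reports, because it exceeds the standard 1.5–2 cell cycles. Its evidence base is small, 48 hours may not be optimal, and its use beyond oestradiol is precautionary. Compare your own arms to see whether duration mattered.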